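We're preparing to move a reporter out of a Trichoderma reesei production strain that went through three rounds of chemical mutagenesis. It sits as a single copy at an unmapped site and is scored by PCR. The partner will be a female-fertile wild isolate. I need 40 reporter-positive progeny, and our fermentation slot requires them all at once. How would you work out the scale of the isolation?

The strain's history matters more here than the copy number. A single locus enters half the products of meiosis, but you collect only those able to grow. If a parent carries translocations or harmful mutations, some products may die, and the alleles linked to them go missing from even a perfectly random sample.

Your reporter could be such an allele. There is a precedent at the mating-type locus: RutC30 crossed with its usual wild-derived partner yields only about a quarter MAT1-2, probably through selective spore death. That is grounds for suspicion only, as your locus might be depleted, favoured or unaffected. If it were similarly depleted, 80 isolates would fill little more than half your slot.

So don't count on 1:1, and don't borrow RutC30's figure. Measure the frequency among all viable progeny of your own parents. Freeze spare ascospores, then spread about 30 per water-agar plate, leave them at 30°C for at least 48 hours, and pick every germling on the plates you use. Run the PCR on 50–100 established isolates without choosing good producers, since enrichment in that group wouldn't tell you overall abundance.

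Call the positive fraction p, and the number of strains still needed k. Choose the smallest n satisfying np − 1.645√(np(1−p)) ≥ k − 0.5 for about 95% assurance. With a fixed slot, I'd use the lower confidence limit of p, then divide n by your establishment rate to get the germlings to pick.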